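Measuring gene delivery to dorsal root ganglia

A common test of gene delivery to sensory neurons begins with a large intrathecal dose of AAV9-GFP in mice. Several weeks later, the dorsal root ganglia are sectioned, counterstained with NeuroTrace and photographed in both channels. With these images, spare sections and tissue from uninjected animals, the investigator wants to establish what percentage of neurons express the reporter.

Search the GFP channel for neurons that the counterstain missed, and examine the tissue for damage. After high doses, some intensely green neurons lose Nissl staining, so selection by NeuroTrace alone drops positives. Other neurons may have been replaced by satellite cell nodules.

Working blind with GFP hidden, outline the N stained neurons with visible nuclei. Then reveal unsaturated GFP and add unoutlined cells with neuronal size, shape and an identifiable nucleus. Apply one threshold from identically processed, untransduced ganglia, giving P original positives and A added positives. For each mouse, report 100 × (P + A)/(N + A) beside 100 × P/N. This correction is reasoned but unvalidated, and the difference may be small.

Record clusters of small, packed nuclei without counting them as neurons. Grade neighboring hematoxylin and eosin sections blind, from no lesions, through increased mononuclear cells, to nodules replacing neurons. Where lesions occur, call the result a percentage of surviving neurons. If additions are negligible and the tissue is healthy, NeuroTrace outlines suffice.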